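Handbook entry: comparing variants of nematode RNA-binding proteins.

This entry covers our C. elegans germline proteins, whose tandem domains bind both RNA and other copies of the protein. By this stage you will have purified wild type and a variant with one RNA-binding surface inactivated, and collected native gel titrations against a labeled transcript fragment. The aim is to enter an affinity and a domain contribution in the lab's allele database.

A lone shifted band can contain several proteins, and inactivating a domain can increase that number even as affinity falls.

1. Run variant beside wild type, because slower migration hints at multimers.
2. Always size both complexes by gel filtration at three or more protein concentrations covering the transition, because mobility alone is ambiguous. Rising mass suggests multimerization.
3. Enter RT ln[Kd(variant)/Kd(wild type)] only when stoichiometries agree, since it otherwise mixes binding with assembly.
4. If they differ, record apparent Kd and size, because the bias could run either way.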